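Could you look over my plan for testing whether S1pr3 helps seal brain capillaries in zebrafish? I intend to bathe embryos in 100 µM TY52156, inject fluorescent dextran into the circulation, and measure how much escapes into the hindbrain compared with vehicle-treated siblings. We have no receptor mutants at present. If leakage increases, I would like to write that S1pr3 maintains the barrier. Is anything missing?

The usual approach is to take the target from the catalogue, but that label comes from mammalian systems and can mislead in embryos bathed at this dose. Among the overexpression phenotypes of zebrafish S1pr1, S1pr2, S1pr3a and S1pr5a, 100 µM TY52156 rescues only that of S1pr1. It also behaves like an S1pr1 blocker in embryonic brain capillaries. Its selectivity there is not established, nor is its effect on S1pr3b, so S1pr1 is your leading candidate and still needs testing.

1. Make and verify knockouts of s1pr1, and of s1pr3a and s1pr3b if you want to say anything about S1pr3. This takes days to weeks and matters more than any other step.
2. Measure leakage in control and knockout embryos given vehicle or 1, 10, 30 or 100 µM drug.
3. Look for a knockout that the drug mimics and does not worsen. If you find one, continue at the lowest effective dose. Extra leakage in treated knockouts suggests another target or incomplete editing.
4. If only the knockout leaks, try fresh stock or inject the drug, and then try another compound.
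5. If the drug has extra effects, or neither drug nor knockout does anything, profile it by overexpression rescue. Clone the receptors and inject 2 nL of a single mRNA at the one-cell stage, using 75 or 150 ng/µL for s1pr1, 10 ng/µL for s1pr2, or 150 ng/µL for s1pr3a or s1pr5a. Keep dechorionated embryos in drug or vehicle in E3 from 5.5 to 24 hours post fertilization, then score rescue for all four. This shows functional opposition without proving binding.

Start with the s1pr1 knockout, and describe any leakage as an effect of TY52156 until the genetics identifies the receptor.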